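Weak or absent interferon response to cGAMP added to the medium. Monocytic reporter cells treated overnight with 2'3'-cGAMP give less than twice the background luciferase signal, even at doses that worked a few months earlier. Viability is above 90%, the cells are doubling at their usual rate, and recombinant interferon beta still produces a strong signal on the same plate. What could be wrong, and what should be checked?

Most likely the cells have lost STING expression or cGAMP uptake with passage, so thaw an early vial. The interferon beta response only confirms the pathway from the interferon receptor onward.

Next, suspect degraded cGAMP (replace it and freeze single-use aliquots) or a new serum lot with more ENPP1, which destroys cGAMP (change lots or stimulate serum-free for the first three hours). You can also stimulate in 10% charcoal-stripped FBS, which can lack this activity, after checking that cGAMP survives overnight in that lot without cells.

On one plate, compare current and early cells with old and fresh cGAMP at 10, 30 and 100 µM, with and without serum. Include 1 µM diABZI, a STING agonist that bypasses cGAMP importers. If it works, the problem is the stock, serum or uptake. If it fails, blot for STING and test for mycoplasma.

If uptake remains poor, deliver cGAMP with digitonin or lipid transfection.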